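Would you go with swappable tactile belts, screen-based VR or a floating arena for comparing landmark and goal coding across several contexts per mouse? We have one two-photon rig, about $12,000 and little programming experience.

I'd go with tactile belts. They give strong landmarks, need little code, and let you separate landmark from goal coding by moving the reward. Budget roughly $3,000 to $5,000 for a treadmill, encoder, lap sensor, lick detector and valve, copying a neighbouring lab's design and software. Spend some of the remainder on a duplicate for training off the microscope.

Start with three distinct 2 m belts with Velcro landmarks, and give equal exposure to each so that context isn't confounded with familiarity. Even then, goal coding may dominate after the first belt. This varies between labs, so test for it by measuring the first belt before introducing the others and counterbalancing order across mice. Make sure you can swap belts with the mouse still fixed, to keep the same cells.

VR is better if you need instant or lap-by-lap context switches and someone can support the code. A floating arena makes sense only if you need two-dimensional movement, and commercial ones will probably exceed your budget.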